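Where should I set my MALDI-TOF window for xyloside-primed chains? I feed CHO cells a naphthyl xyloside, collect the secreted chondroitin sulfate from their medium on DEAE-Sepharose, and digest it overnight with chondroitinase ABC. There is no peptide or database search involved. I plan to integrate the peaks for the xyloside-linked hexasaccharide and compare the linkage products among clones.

Extend the window beyond the hexasaccharide to cover four extra disaccharides of 379.11 Da each, plus sulfates at 79.96 Da. DEAE pulls nucleic acids out of medium too, and they can suppress chondroitinase until the octasaccharide is your largest product, whatever instrument reads it. Differences among clones could then just reflect contamination. Better still, desalt, incubate with benzonase and 2 mM MgCl2 at pH 8.0 and 37 °C for two hours, heat-inactivate and ultrafilter before adding the lyase. I am extrapolating from glycopeptides, so spot a digest made without benzonase alongside.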